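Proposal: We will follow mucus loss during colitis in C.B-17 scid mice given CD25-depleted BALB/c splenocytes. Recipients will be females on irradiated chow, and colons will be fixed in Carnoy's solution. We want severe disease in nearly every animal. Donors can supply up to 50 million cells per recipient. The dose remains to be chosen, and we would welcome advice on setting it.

Review: The open decision concerns how much to give of a preparation whose members can either promote inflammation or grow into a check on it. With such material, potency needn't rise with quantity. The check may take hold only when enough cells are present, a condition that percentages won't reveal.

Your suspension will contain conventional CD4 cells, B cells and Foxp3+ cells that lack CD25 and so survive depletion. In C57BL/6 Rag2-deficient hosts, these three together restore regulation once the conventional pool is about 6 million. Thus 20 million depleted splenocytes cause lethal colitis there, while 40 million can leave the colon normal. I suspect a similar reversal in scid mice, although neither its existence nor its position can be assumed. A generous dose might leave you no mucus loss to study.

Please don't choose the maximum for safety, or borrow dose expectations from purified CD4 transfers. Stain for CD4, CD25, Foxp3 and CD19, and convert the fractions to viable cells per mouse. Pilot a dose containing about 3 million CD4+CD25− cells beside twice that amount. Measure Foxp3+ cells among blood CD4 cells on days 14 and 28, but let day 28 histology decide. If the reversal applies, the larger dose should give milder lesions. In that case use the smaller, or remove B cells before raising the T cell number.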